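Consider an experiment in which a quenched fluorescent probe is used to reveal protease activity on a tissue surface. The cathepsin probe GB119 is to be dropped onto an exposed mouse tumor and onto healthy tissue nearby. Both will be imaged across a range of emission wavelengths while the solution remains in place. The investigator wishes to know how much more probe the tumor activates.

Treat intact and activated probe as separate spectral components, and quantify only the latter. A single dye spectrum assumes that activation alters brightness alone, yet GB119 activated on mouse flank tumor is also shifted relative to intact probe in a tube or on skin. This effect has an undetermined cause and only one, purely descriptive, example behind it, so each setup needs its own check.

Record untreated tissue and the stage, then apply 10 µM probe in 2–3 µl drops. Derive the intact reference from skin imaged immediately, together with probe in a tube. Derive the activated reference from tumor at maximum activation, after approximately 30 minutes. Subtract autofluorescence from both and unmix all four components.

A separate tumor site receives probe with a 100-fold excess of the inhibitor GB111-NH2. Activated signal should be suppressed there, low on healthy tissue and rising on uninhibited tumor. Compare all sites before any washing.

Repeat the analysis without the intact component. Where the results change little, use one dye spectrum with baseline subtraction and the inhibitor control. Where they change appreciably, retain both components and the control.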